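When two functions depend on the same parts, disabling one can make it look responsible for the work of both.

Scrambling connection strengths in a simulated neural network removes learned wiring, but also mismatches inhibition to excitation, probably destabilising firing. The resulting failure overstates the wiring's value, since an untrained, properly balanced network can do nearly as well.

Exchanging a bacterial kinase's tail tyrosines for phenylalanines removes phosphorylation sites, but probably also a bond between neighbouring subunits. Polysaccharide output falls, falsely suggesting that phosphate is needed. Inactivating the kinase with its tail intact raises output.

**Problem**

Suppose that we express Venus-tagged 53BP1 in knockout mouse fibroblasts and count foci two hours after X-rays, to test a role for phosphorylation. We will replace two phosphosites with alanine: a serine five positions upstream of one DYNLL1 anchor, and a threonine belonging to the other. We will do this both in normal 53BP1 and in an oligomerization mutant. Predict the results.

**Answer**

These edits remove chemical groups as well as the chance to modify them, so any defect has two possible authors. Phosphorylation corresponds to learned wiring, and DYNLL1 binding to balance or the subunit bond.

The outcome has to be known from this system. Normal 53BP1 still forms foci, whereas the oligomerization mutant loses nearly all, although some binding remains. It would be tempting to announce a phosphorylation-dependent backup pathway.

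However, the upstream serine change weakens DYNLL1 binding even with its anchor untouched, and the threonine change deepens the loss. Direct damage to the binding sites is the likeliest explanation.

Test other phosphosites in a construct that spares both footprints, including at least five residues before each anchor and a downstream margin. Study these two separately, singly and jointly, in the oligomerization mutant. Finally, measure binding before and after irradiation: no change would point towards altered contacts rather than lost phosphate.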